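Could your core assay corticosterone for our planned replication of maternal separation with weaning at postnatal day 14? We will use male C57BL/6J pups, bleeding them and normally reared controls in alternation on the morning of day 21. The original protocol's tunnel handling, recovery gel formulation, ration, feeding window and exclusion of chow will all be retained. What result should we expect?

Most people would worry about the hormone's daily rhythm, but alternating the groups within one morning balances that.

You are also borrowing an expectation from another laboratory, which fails if the original effect depended on nourishment that differs from yours. In this model, low-protein, vitamin-free gel alone gives lighter pups and raised corticosterone, perhaps through malnutrition, while moistened chow leaves both near control values. To lose the effect that way, though, you would have to change the feeding, and yours matches throughout.

Expect lower weights and higher corticosterone than in controls. Run the replication as written, describe it as combined separation and nutritional stress, and send us the plasma.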